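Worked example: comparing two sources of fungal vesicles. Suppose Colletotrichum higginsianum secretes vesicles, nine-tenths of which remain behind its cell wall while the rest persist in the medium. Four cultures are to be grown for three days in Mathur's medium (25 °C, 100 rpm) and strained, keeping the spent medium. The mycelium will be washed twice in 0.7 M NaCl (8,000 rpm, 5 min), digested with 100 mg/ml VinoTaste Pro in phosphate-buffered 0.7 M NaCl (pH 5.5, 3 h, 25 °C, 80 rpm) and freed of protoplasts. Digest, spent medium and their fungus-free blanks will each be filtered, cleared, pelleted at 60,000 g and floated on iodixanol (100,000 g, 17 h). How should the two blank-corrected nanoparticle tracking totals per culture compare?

The digest should give the much larger total, roughly nine times that of the spent medium if recovery is similar. Removing the wall releases the retained nine-tenths, while the medium holds the remaining tenth. Both samples undergo the same purification, and the blanks subtract particles contributed by the enzyme preparation and medium.

Could burst hyphal tips distort the comparison? Bursting is mainly driven by water entering cells, whereas 0.7 M NaCl draws water out and stabilises protoplasts. Shaking is gentle, growth and digestion share a temperature, and anything spilled during washing is discarded. Occasional lysis during digestion would slightly widen the gap, leaving the digest clearly the richer source.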